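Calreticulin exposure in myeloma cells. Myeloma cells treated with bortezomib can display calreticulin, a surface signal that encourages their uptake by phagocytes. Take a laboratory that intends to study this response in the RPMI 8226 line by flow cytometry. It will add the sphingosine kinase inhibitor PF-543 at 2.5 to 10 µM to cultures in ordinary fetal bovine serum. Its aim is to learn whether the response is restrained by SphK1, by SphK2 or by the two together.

An inhibitor identifies an enzyme only at concentrations where it is selective. For PF-543, nanomolar amounts inhibit SphK1, and micromolar amounts bring in SphK2 as well. The proposed series thus cannot show that both need to be inhibited.

The DLD-1 colorectal line illustrates what can be missed. In serum depleted of lipids, its calreticulin response to ABT-263 and AZD-5991 grows by some 40% with only 100 nM PF-543, and SphK1 inhibition alone is the likely reason. A comparable effect in myeloma would go unseen in a series starting at 2.5 µM. Proceed as follows.

1. Culture the cells for 24 hours in complete medium. Wash, and resuspend in 5% ordinary or 5% delipidated serum from the same lot.
2. Titrate bortezomib in each medium to a similar, submaximal signal, leaving room for an increase.
3. Incubate for 20–24 hours with vehicle, 100 nM PF-543 or 5 µM PF-543, the last serving as a nonselective positive control. Prepare each with and without bortezomib.
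4. Measure surface calreticulin, and express each combination as a ratio to bortezomib alone in its own medium.
5. Retain ordinary serum if the low dose is effective in it. Use delipidated serum if the effect appears only there.
6. Deplete each isoform by knockdown. Loss of the true target should reproduce the enhancement and make added inhibitor nearly redundant.

A student might ask, "Will the low dose definitely work in myeloma once we take the lipids out?"

No. The DLD-1 result is not established for these cells or for bortezomib, and even in DLD-1 it is unclear that the lipids need removing. The paired sera settle the matter for the cells at hand. If 100 nM fails in both, check the positive control and verify SphK1 inhibition before turning to SphK2 or off-target effects. Order both sera, run the comparison, and leave the isoform unnamed until the knockdowns are read.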